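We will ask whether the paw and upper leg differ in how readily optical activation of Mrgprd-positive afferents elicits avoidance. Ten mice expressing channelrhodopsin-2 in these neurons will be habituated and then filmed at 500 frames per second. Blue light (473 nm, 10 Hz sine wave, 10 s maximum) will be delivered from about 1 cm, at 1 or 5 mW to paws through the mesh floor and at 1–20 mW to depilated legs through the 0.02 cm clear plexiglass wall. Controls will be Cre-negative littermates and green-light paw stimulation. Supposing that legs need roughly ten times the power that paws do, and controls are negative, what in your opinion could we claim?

Clear plexiglass absorbs almost no 473 nm light at a thickness of 0.02 cm, and reflection removes roughly 4% at each surface. Only the leg beam crosses the wall, but it would have to lose about 90% of its power to explain a tenfold difference. With roughly 92% transmitted, the gap is still about ninefold.

You could therefore claim that optical activation of Mrgprd-positive afferents elicits avoidance much more readily from the paw than from the upper leg, requiring about an order of magnitude less power. The negative littermate and green-light controls support a response driven by channelrhodopsin, rather than by heating or seeing the light.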